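An electron microscopist would naturally assume that a blocked support film holds no microtubules. Yet film blocked only on ice can catch them once warmed. They then lie against the particles under study by chance, and are scored as binding.

Likewise, RNA biologists expect nitrocellulose to keep RNA that is crosslinked to protein and let free RNA through. Some membranes, for unknown reasons, keep free RNA too. In both cases, material held by the support is credited to the specimen.

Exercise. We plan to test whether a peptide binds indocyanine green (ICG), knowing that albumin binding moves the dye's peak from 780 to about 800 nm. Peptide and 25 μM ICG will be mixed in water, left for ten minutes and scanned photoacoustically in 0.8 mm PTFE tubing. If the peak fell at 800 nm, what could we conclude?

Solution. The dye has a second possible partner, the ample wall, which like the film or membrane can supply apparent binding of its own. We might credit the peptide with the plastic's work.

The result would not establish binding. Aqueous ICG alone adsorbs to PTFE and apparently aggregates, shifting about 20 nm to the red, with more nearly equal bands. Scan the mixture beside peptide-free dye, water, and absorbance-matched copper and nickel sulfate. Calibrate on copper, and verify the instrument against nickel's cuvette spectrum. Dye rings beside filled sulfate discs implicate the wall. Attribute a shift to the peptide only if the mixture fills its cross-section and shows the same shift in a cuvette.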